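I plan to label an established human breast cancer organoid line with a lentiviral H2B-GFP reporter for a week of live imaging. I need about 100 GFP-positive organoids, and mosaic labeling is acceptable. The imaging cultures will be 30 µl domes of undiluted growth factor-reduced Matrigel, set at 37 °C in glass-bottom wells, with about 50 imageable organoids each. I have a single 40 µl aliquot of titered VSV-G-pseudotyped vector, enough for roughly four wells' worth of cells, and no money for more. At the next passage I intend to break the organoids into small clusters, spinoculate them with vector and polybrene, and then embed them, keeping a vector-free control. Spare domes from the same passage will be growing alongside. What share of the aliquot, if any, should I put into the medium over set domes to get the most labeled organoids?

Four wells at about 50 organoids each gives me roughly 200 candidates, so I need about half to contain green nuclei. Since mosaics count, that is less demanding than transducing half the cells. If a cluster has ten cells and each has a one in ten chance of transduction, about two thirds of clusters would be labeled. That is only an illustration, but it suggests the target is within reach.

Dosing set domes appeals because it spares the organoids any handling. But the Matrigel supporting them is also a filter. Lentiviral particles are around 100 nanometers across, large enough to be badly hindered by undiluted gel, and its laminin and heparan sulfate offer places to stick. Growth factor reduction leaves that network in place. Meanwhile, the vector loses infectivity over hours at 37 °C. I would expect labeling mainly near the dome surface, farthest from the glass and hardest to image.

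Polybrene is unlikely to rescue this. Being a polycation, it should bind the negatively charged matrix too, and it could help strand vector there. VSV-G gives broad tropism, but only once a particle reaches a cell. The spare domes don't change the calculation either, because vector is what I am short of, and anything spent on them comes out of the four wells I can properly dose.

The same chemistry matters for spinoculation, since old Matrigel clinging to the clusters could shield them and soak up particles. Polybrene also stresses membranes, so a long exposure could cost me organoids. Small clusters should recover better than single cells, and my vector-free control, handled the same way, will help distinguish handling damage from vector toxicity. Dilution of the label over a week is little concern, because the reporter integrates and daughter cells keep making it. If the first yield falls short, I can expand the labeled cultures without buying more vector.

I am confident about the allocation, though only moderately sure of reaching 100 in the first plating. None goes over set domes. I will use all 40 µl on the suspended clusters, washing off the old matrix in the cold beforehand and removing the polybrene before embedding.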